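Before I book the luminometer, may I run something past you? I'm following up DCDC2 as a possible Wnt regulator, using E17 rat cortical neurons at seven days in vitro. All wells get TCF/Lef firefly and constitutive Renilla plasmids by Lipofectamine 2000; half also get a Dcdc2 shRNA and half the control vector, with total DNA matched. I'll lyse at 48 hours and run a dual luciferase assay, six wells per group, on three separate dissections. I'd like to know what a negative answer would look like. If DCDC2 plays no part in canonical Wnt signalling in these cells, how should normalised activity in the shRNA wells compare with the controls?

A misleading difference could arise if the hairpin silenced another gene or stressed the neurons, which matched DNA would not reveal. Renilla corrects for transfection efficiency and much of any general loss of expression, so the artefact would have to affect the two reporters unequally. Modest shifts are plausible, but nothing given predicts a large one or its direction. This is a reason to confirm any positive result with a second hairpin or rescue, rather than to expect one.

A misleading negative is the more relevant danger. No Wnt is added, so basal firefly activity may be near background, and 48 hours may leave some DCDC2 protein. Either could give tidy, matching ratios despite a real role, although neither changes the prediction when there is no role.

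If DCDC2 plays no part, firefly/Renilla should be about the same in both groups, with shRNA divided by control near 1 across the three dissections. To read that result as a convincing negative, confirm knockdown in the transfected cells and include Wnt3a-treated wells, where both groups should show the same clear induction.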